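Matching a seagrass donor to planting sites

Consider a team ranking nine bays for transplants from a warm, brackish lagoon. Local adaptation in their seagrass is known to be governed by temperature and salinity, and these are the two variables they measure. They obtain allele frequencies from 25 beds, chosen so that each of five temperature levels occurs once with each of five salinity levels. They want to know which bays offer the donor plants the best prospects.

The standard tool is geometric genomic offset, calculated from a latent factor mixed model containing all the environmental variables. Before using it, ask whether the model can tell their effects apart. When few populations are sampled and predictors are correlated, it divides shared effects erratically, and coefficients from one model per variable can produce better rankings.

Here, every temperature occurs with every salinity, so the predictors are uncorrelated across beds. Both are also known drivers, with no redundant measurements competing for their effects. The ordinary joint fit is therefore appropriate.

Standardize temperature and salinity, and put the bays on the same scales. Select the number of latent factors, K, from a genetic principal component analysis. With frequencies in Y and both variables in X, obtain B from LEA using `lfmm2(Y, X, K=K, effect.sizes=TRUE)@B`. For each bay, let d be its two environmental differences from the lagoon, and calculate dᵀBᵀBd/L, where L is the number of SNPs.

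Bays with smaller values are better prospects, although the values do not state the probability that a planting will succeed.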